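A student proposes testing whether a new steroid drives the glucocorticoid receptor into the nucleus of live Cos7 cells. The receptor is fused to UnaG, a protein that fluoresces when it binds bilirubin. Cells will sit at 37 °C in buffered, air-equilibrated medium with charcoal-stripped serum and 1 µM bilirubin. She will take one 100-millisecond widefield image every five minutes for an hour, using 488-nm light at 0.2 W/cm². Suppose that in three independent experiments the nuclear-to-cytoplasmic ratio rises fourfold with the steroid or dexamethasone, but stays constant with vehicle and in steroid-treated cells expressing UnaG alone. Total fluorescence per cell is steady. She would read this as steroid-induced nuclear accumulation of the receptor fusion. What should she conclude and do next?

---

The ratio rises fourfold, so let's ask whether anything besides movement of the fusion could do that. My first thought is the light, because bilirubin absorbs blue light and its photochemistry could dim the reporter or stress the cells. But each exposure delivers only 0.02 J/cm², and thirteen of them total about 0.26 J/cm² over an hour. That is gentle imaging. The vehicle cells get the same dose without changing, and total fluorescence holds steady, so I would drop that explanation.

What about the chromophore? UnaG reports only protein that has bound bilirubin, so a steroid that altered bilirubin uptake might change the signal. From what I know of UnaG, though, its affinity is extremely high, and 1 µM should be ample even with some bound to serum albumin. That supply also replaces whatever the charcoal removed. More decisively, altered loading should change total brightness, while a steroid effect on the tag in one compartment should show up with UnaG alone. Neither happens.

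Could the cells be changing shape? Widefield images collect out-of-focus light, so rounding could raise the apparent nuclear signal, but it would do so in the steroid-treated UnaG cells too. Selective destruction of the cytoplasmic fusion would also raise the ratio, yet that would lower total fluorescence. And residual serum hormones are an unlikely trigger, given the stripped serum and the flat vehicle trace.

That leaves redistribution, which is just what dexamethasone is known to do to this receptor, and it has appeared in three independent experiments. The result does not tell us whether the new steroid binds directly or activates transcription, since even some antagonists send the receptor into the nucleus, but she is claiming neither.

I am confident her reading is right. She should conclude that the steroid induces nuclear accumulation of the receptor fusion in Cos7 cells and report it with the controls she already has. She can then move on to a concentration series against dexamethasone, using the same imaging protocol.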